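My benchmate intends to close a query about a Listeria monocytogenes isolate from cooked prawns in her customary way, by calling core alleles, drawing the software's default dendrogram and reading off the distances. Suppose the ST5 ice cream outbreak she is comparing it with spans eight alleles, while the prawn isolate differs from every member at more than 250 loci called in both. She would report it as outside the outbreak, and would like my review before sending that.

Her routine is sound for this comparison. The time to distrust it is when an unlinked isolate lies just a few core alleles from an outbreak, within or near the spread among the members. In ST5, a UPGMA dendrogram can then place that isolate inside the outbreak clade, and a distance cutoff can admit it too. Such close calls are the reason for using neighbor joining and confirming with a whole-genome phylogeny.

The deciding fact here is the gap of more than 250 alleles, against an internal spread of eight. Those differences are counted at loci called in both genomes, so missing calls do not account for them. Unequal evolutionary rates might rearrange branches separated by a handful of changes, but they will not draw this isolate into so tight a group. Distance is sufficient at this scale, and the choice of tree has no bearing on the conclusion.

I would approve the analysis as it stands. She should send her usual dendrogram and report that the prawn isolate is not part of the ice cream outbreak.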